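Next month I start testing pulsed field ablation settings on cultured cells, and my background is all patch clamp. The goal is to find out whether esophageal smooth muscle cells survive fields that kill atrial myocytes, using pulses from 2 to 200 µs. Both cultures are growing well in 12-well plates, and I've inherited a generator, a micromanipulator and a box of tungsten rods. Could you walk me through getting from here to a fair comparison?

I would pulse monolayers with a two-needle electrode and compare lethal thresholds. The field falls with distance from the needles, so the edge of each dead patch tells you the field that just kills.

1. Fix two rods, ideally a 0.5 mm anode and a 1.2 mm cathode, parallel and 2.2 mm apart center to center. Pulses of about 100 µs or longer can coat a thinner cathode with bubbles that distort the field. This varies between setups, so watch for gas during your strongest train. Lower the rods vertically with the manipulator until both just touch the bottom.
2. Check voltage and current with an oscilloscope and suitably rated probes, especially at 2 µs. These voltages can kill, so disable and discharge the output before handling anything.
3. Grow both cultures to confluence on the same coating. Pulse in 1 mL of the same HEPES-buffered Tyrode's at 37 °C, since calcium and temperature affect survival.
4. Test 2, 10, 50 and 200 µs, holding polarity, number and rate constant, say 50 pulses at 1 Hz. Start around 200 V for long pulses and 600 V for the shortest, adjusting until the lesion edge lies 0.3 to 1 mm from the anode. Keep warming to a few degrees.
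5. Stain at a fixed time, around 2 to 4 hours, with 1 µM calcein AM and 3 µg/mL propidium iodide for 20 to 30 minutes. Include sham and detergent-killed wells. Repeat key conditions at 24 hours in case either cell type dies slowly, though detachment and regrowth can shrink lesions by then and inflate thresholds. Myocytes that stop beating may only be stunned.
6. Model the field for your actual rods in FEMM or COMSOL. The contour matching the lesion edge beside the anode gives the threshold, which should stay the same at a second voltage.
7. Run both cell types on the same days in randomized order, with three wells per condition from at least four independent cultures, counting cultures as your n.

Plot the ratio of smooth muscle to atrial threshold against pulse width. A confidence interval wholly above one indicates a selective window, which will still need confirming in tissue.

If the myocytes are too patchy to give clean edges, use parallel plate electrodes and count survival across a voltage series instead.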